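When is a weak signal merely a late one? Stimulated horse blood gives a burst of oxidants that peaks after nearly an hour, for unknown reasons. A half-hour recording, ample for pigs, stops during the climb and understates the response.

Likewise, a mutant bacteria-bursting enzyme may leave a suspension cloudy for an hour and then clear it quickly, so a run timed for the normal enzyme calls it inactive. Both measurements borrow their clock from something faster.

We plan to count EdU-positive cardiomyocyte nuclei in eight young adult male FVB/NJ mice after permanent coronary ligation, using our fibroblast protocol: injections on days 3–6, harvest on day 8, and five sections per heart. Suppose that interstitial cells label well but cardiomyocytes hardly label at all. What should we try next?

This schedule is also borrowed from a quick responder, and would make a slow one look inert. Fibroblasts correspond to the normal enzyme and cardiomyocytes to the mutant, so we could dismiss a real response. Unlike a recording, however, the experiment can't be rescued by waiting, because EdU marks only cells replicating shortly after each dose.

Cardiomyocyte DNA synthesis in this model peaks around days 12–15, on limited evidence, and first-week labeling captures a tenth as much or less.

1. In a fresh cohort, inject 200 µg EdU intraperitoneally daily on days 12–15.
2. Harvest on day 17.
3. Score zones separately, expecting only about 0.5% of border and 2% of infarct cardiomyocyte nuclei to label.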